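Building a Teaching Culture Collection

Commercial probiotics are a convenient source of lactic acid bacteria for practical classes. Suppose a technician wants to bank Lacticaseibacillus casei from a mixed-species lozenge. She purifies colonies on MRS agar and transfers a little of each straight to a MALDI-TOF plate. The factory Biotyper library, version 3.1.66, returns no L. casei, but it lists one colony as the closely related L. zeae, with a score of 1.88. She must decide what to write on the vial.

The vial should carry only an isolate number for now, and the first species to test for is L. rhamnosus.

It is natural to reason that L. casei, represented by a single spectrum, has been mistaken for its neighbor, and that L. rhamnosus would have found one of its thirteen entries. However, plentiful references do not guarantee a correct match. Under these conditions, a probiotic isolate called L. zeae at 1.7 to 2.0 usually proves to be L. rhamnosus. The cause is unsettled, although similar proteins, uneven smears and missing commercial strains may contribute.

The technician should review the ranked matches, respot with 70% formic acid, and perform an L. rhamnosus-specific PCR. Known L. rhamnosus must amplify, while L. zeae, L. casei and L. paracasei must not. A positive needs independent confirmation before the vial is named. A negative from amplifiable DNA calls for L. casei and L. paracasei assays, then housekeeping gene sequencing.

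This expectation rests on limited evidence and may fail with newer libraries, full protein extraction or raw milk isolates.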